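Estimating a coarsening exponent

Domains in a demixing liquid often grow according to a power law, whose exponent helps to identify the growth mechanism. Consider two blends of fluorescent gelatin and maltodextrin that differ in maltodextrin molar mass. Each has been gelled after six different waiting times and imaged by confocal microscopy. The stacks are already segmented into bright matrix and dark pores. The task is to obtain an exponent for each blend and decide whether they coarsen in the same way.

A quick fit to distance-transform diameters could give one blend too low an exponent and suggest a change of mechanism that never happened. Late in coarsening, pores can capture gelatin droplets, sometimes in just one blend. Although correctly segmented, these act as walls in the calculation. A droplet of diameter d centred in a spherical pore of diameter D leaves an inscribed diameter of (D − d)/2. The late points therefore sink, and the slope flattens.

Before fitting, examine the pore interiors. Label the matrix components in three dimensions, since real struts can appear isolated in a single slice. In a copy of each mask, convert components entirely enclosed by pore space into pore. Recompute mean local thickness, confirm that the pores fit within the stack depth, and fit log D = n log t + c, where t is waiting time and n is the exponent.

This correction is geometrically reasoned but little tested, so verify it with manual wall-to-wall widths in stacks with and without droplets. If the two exponents converge after correction, inclusions caused their difference.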